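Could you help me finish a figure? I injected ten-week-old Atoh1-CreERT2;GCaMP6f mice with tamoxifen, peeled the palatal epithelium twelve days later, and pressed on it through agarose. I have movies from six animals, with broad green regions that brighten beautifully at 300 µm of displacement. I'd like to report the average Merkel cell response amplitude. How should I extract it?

Non-Merkel cells in the palate also respond to compression, and your driver can label mostly those cells, so averaging green regions could measure the wrong population. First stain whole mounts for GFP and the Merkel marker keratin 8 (K8), then divide double-positive area by GFP-positive area. Unless nearly all the label overlaps, repeat with VGLUT3-Cre, checked the same way. Calculate (F − F0)/F0 against baseline F0 for individual cell bodies 9–12 µm wide. Describe your existing movies as responses of labeled epithelial cells, except where you confirm that a responder is K8-positive.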